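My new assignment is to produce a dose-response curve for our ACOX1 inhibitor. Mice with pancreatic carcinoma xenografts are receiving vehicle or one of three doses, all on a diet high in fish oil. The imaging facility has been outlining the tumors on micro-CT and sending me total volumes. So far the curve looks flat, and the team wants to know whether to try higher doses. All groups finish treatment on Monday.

I need to quantify living, pan-keratin-positive cancer across whole sections before recommending more drug. A CT outline encloses fluid, necrosis and stroma as well as cancer. With this diet and target, cells can vanish while that outline holds, which could flatten a real dose response. This rests on sparse evidence, so I will plot fluid, necrosis and stroma against dose to check.

I will amend the endpoint before Monday. Each tumor gets photographed, weighed, split, drained identically and reweighed. I want three or more evenly spaced paraffin levels stained for pan-keratin, vimentin and nuclei, with H&E alongside.

Working blind with unchanging thresholds, I will measure the area of keratin-positive cells with intact nuclei outside necrotic zones. I will divide by the full tissue area, including necrosis and stroma but no skin, tears or cavities. That fraction times drained weight gives each animal's burden, and its logarithm goes on my dose-response plot. CT volume becomes secondary.

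I also need manual scoring checks and a tissue-loss count at every dose, because crumbling specimens may be the responders.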